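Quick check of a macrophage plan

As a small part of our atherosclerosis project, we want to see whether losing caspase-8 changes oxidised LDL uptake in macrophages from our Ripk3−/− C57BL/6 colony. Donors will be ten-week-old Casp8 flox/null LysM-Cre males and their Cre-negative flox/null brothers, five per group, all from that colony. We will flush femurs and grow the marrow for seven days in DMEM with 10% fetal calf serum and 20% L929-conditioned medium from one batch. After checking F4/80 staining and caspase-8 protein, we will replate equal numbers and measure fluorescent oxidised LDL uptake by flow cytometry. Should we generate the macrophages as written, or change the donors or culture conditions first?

Seven days in L929 medium works for ordinary marrow because the progenitors respond to M-CSF, survive differentiation and give an adherent population representative of the donor. Survival is the part we should question. Without caspase-8, myeloid cells can undergo necroptosis as they mature, and LysM-Cre cultures can end up enriched for cells that escaped deletion. We would then be comparing controls with something close to controls.

That death requires RIPK3, though, and all our donors lack it. The route that would select against deleted cells is closed, including when TNF or interferon in the culture would otherwise trigger it. We therefore have no reason to add a necroptosis inhibitor or replace the conditioned medium. Using one batch also gives both groups the same growth factor supply.

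Could the donors themselves be abnormal? Mice lacking both caspase-8 and RIPK3 throughout the body develop lymphoproliferative disease, but that depends on failed Fas-mediated killing of lymphocytes. Our lymphocytes retain a working allele, and the mice are only ten weeks old. Both groups are flox/null, so they share the same starting gene dose, and Cre has only one allele to remove. Deletion could still be incomplete, but our planned protein check would show that.

The LysM-Cre insertion disrupts one lysozyme allele and is absent from the controls, yet that is an unlikely explanation for an appreciable change in lipoprotein uptake and does not justify another breeding group for this small experiment. Differences in yield are handled by replating equal numbers and measuring fluorescence per cell, while F4/80 will reveal a gross differentiation failure. Five brothers per group is reasonable for finding a substantial effect, and the shared Ripk3-null background is the one we set out to study.

Let's generate the macrophages as written, with the same donors and culture conditions. We can be confident in the design, because RIPK3 deficiency removes the main threat to recovering caspase-8-deficient cells and the necessary checks are already included.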